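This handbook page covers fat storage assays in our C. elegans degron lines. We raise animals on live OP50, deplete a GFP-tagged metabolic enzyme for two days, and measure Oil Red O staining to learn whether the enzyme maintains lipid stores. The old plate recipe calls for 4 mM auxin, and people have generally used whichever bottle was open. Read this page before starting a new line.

1. **Record the auxin's form and solvent.** Around 4 mM, both IAA and NAA from ethanol stocks tend to give poorer lawns than the potassium salt K-NAA in water. Exchanging one free acid for the other may leave worms lean simply because they have less food.

2. **Plan a small staining run on both K-NAA and IAA.** Include untagged worms and solvent controls, using the plates described below. These auxins can give different phenotypes, with no dependable winner, so never dismiss an enzyme after trying only one.

3. **Make K-NAA at 250 mM in water and keep it at 4°C.** Once the agar cools to about 50°C, add 4 mL per liter for 1 mM or 16 mL for 4 mm final concentration. No ethanol is added, so plain plates suffice as controls.

4. **Match ethanol for every free-acid dose.** Multiply the stock's ethanol percentage by the ratio of final to stock auxin concentration. At 4 mM, a 250 mM stock in 95% ethanol leaves 1.52%, about six times the customary 0.25% control.

5. **Try 1 mM first.** Image at 0, 30, 60 and 120 minutes. This dose is often enough, so go higher only when depletion falls short.

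6. **Look at the lawns before adding worms.** The evidence for lawn differences is thin and their cause is unsettled. Seed plain, ethanol-only and auxin plates alike, adding K-NAA plates with matched ethanol to isolate the solvent's contribution. Correct unequal food by lowering the dose, moving to K-NAA or spotting equal portions of concentrated bacteria. Pregrown or killed food should be less affected.

7. **Confirm that the enzyme is lost.** Measure GFP in the relevant cells, subtract background and divide by the untreated mean. Gut autofluorescence makes whole-worm values misleading. Also image untreated animals with and without TIR1, which can remove much of some targets without added auxin.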